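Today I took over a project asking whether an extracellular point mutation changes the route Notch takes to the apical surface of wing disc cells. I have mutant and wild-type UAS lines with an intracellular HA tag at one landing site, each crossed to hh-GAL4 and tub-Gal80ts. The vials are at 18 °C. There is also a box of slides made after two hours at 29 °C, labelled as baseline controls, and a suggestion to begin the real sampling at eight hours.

A hasty analysis would treat the two-hour slides as blank and miss the beginning of transport. It might even dismiss their few bright cells as dirt, or call the dots endosomes. Two hours can already produce tagged Notch in single, well-separated posterior cells, with the protein still in perinuclear endoplasmic reticulum (ER) puncta. Those slides may hold my starting point.

First, I will search them at high magnification, through the full height of the epithelium. The anterior compartment gives me background. I expect isolated cells among dark neighbours, perhaps because cells escape repression at different times, although that explanation is untested.

Next, I will give fresh larvae of both genotypes two hours at 29 °C. I will fix some immediately and put the rest back at 18 °C. If positive cells run together, I will cut the pulse, and if I find none, I will add time. With separated cells, I have no need for clones.

Then I will check each stage with a marker. At the start, I want overlap with Calnexin. After one hour, I expect Golgin84-positive Golgi apical to the nucleus. After two, I expect signal over the entire apical membrane, which I will compare with endogenously tagged Notch. After four, I will also look for endosomes and nuclear signal using Rab5, Rab7 and a DNA stain. Nuclear HA would suggest cleavage even without detectable target expression.

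I should not worry if the subapical honeycomb is missing, since that belongs to long induction. To examine membrane clearance, I would separately induce for about 14 hours and chase for about 28.

Finally, I will ask whether the mutant follows the same order as wild type. These timings are qualitative guides for 18 °C, so my control must confirm them. I can detect a gross block, but I cannot rule out a slight delay.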